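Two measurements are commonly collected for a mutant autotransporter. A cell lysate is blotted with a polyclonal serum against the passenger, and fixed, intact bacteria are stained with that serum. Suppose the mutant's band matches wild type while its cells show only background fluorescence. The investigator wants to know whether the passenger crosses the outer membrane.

Consider what generates each signal. Roughly:

Western signal ∝ amount of protein.

Surface signal ∝ amount × fraction exported × epitope accessibility.

Denaturation removes the fold from the first measurement. The ratio of the signals therefore reflects export multiplied by accessibility, and either can approach zero. Even a polyclonal serum may reach few epitopes on folded, fixed protein, and one substitution can apparently hide them all while sparing export and function. How often is unknown, as evidence is sparse.

Separating the factors requires a measurement independent of those epitopes. Digest unfixed, intact cells with proteinase K, starting at 20 µg/mL, 10^9 cells/mL and 37°C, until wild-type passenger disappears while a protease-sensitive periplasmic control survives. Stop, then blot beside untreated cells. Loss of the mutant band shows export. Seek confirmation from surface staining of an inserted tag or, for shed passengers, correctly cleaved product released without lysis.

A true defect predicts expressed protein with no surface tag, no release, and digestion only after permeabilization. Conflicting results leave export unresolved.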